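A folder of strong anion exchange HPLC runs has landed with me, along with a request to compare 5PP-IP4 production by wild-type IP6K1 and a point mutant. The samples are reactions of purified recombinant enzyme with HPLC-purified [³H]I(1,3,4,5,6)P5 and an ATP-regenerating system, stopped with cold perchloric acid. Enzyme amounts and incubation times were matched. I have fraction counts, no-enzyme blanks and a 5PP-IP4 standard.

Can I take this peak at face value? In extracts of inositol-labeled cells, an unidentified species appears to co-elute with 5PP-IP4, and an IP6K-free line is needed to estimate the kinase-dependent share. These reactions contain only purified enzyme and one purified labeled substrate, so no cellular metabolism supplies that species.

Ordinary integration is right here. I will locate the product with the standard, subtract the no-enzyme blank, and divide by total recovered counts to get fractional conversion. Then I will compare mutant with wild type directly.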